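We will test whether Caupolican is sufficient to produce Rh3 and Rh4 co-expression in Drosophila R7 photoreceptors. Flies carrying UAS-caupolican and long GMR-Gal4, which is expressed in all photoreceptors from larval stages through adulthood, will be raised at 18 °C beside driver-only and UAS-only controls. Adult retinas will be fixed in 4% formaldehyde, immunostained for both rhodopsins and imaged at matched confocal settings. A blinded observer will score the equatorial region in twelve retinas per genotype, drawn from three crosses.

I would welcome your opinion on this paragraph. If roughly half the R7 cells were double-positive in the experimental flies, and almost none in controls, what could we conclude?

The signal begins with Gal4 driving Caupolican in photoreceptors, so the first question is what else that expression could do. It starts before R7 subtypes are chosen and reaches neighbouring cells, and strong expression can disturb eye development. However, long GMR is relatively photoreceptor-restricted, 18 °C reduces Gal4 activity, and the driver-only flies show that Gal4 alone does not produce double-positive cells. A simple shift in subtype choice would change the proportions of Rh3-only and Rh4-only cells without putting both proteins in one cell. For malformation to explain the result, about half the ommatidia would need fused or misidentified rhabdomeres, which would be conspicuous in the images and is unlikely under these mild conditions.

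Once made, each rhodopsin travels to its own cell's rhabdomere and is fixed there. Protein left in the cell body or missed by the antibody would lower the double-positive count. Antibody cross-reaction or channel leakage could raise it, but would also affect the controls, which contain both rhodopsins and are imaged identically.

The last step is choosing which cells enter the count. Yellow R7 cells in the dorsal third normally co-express Rh3 and Rh4, so straying dorsally could inflate the number. The equatorial region lies outside that territory, and the almost complete absence of double-positive control cells confirms that the sampling avoids it.

The result would support the conclusion that Caupolican overexpression is sufficient to induce Rh3 and Rh4 co-expression in a substantial fraction of R7 cells that normally express only one. The likeliest reading is that Rh3 has been switched on in many of the roughly 70% of cells that normally contain Rh4, as happens dorsally, so a figure near half is reasonable. The paragraph is sound for that claim. It would not establish that Caupolican is necessary, acts directly on the rh3 promoter, or works when supplied only in adulthood.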